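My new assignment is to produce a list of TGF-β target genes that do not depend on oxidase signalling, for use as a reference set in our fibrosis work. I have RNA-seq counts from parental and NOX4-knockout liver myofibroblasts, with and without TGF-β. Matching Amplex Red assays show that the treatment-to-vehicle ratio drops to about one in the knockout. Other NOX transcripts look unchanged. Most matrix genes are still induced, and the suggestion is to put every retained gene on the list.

Before classifying any gene, I must establish whether the knockout actually makes less peroxide. I will calculate H₂O₂ / (mg protein × hours) for all four groups and compare them directly. A ratio of one fits constantly low output and constantly high output equally well.

The second possibility would spoil the list. After NOX4 loss, NOX1 can keep basal H₂O₂ above parental levels with no change in its own transcript, while the shared subunit p22phox climbs. Genes that need an oxidase would remain inducible, and I would misfile them. Labs disagree on this pattern, and p22phox is only a proposed driver, so I need evidence from our cells.

I will pull CYBA, NOXO1, NOXA1, RAC1 and the NOX2 partners from the counts and confirm shifts by immunoblot. If output is high, I will request transient NOX1 siRNA in the knockout, verify that H₂O₂ falls, and sequence those cells with and without TGF-β. Only genes still induced under demonstrably suppressed output qualify. Meanwhile, my label is "induced despite NOX4 loss".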